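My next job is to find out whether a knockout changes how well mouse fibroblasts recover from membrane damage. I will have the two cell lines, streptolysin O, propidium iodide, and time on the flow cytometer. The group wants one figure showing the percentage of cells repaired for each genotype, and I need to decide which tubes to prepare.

Above all, I need several toxin doses, say four plus a zero, because genotypes that tie under mild wounding can separate under heavier wounding.

Next comes scoring. A dim peak can gain dye and still stay left of the valley, so gating there alone would hide that uptake. Other groups' results conflict, so I'll check ours by overlaying the histograms and scoring each tube both at the valley and where the zero-toxin population ends. If shifted cells escape the valley gate, I'll try the tighter one first, and use it for the figure if the difference it reveals holds up on repeating.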